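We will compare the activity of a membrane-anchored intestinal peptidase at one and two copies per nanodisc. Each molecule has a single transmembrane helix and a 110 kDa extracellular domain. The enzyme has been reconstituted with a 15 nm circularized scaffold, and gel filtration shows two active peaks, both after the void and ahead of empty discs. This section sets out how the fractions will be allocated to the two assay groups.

The earlier peak will be allocated to the two-copy group and the later peak to the one-copy group. That order can reverse when an extra copy displaces much of the lipid inside a closed belt while adding little outside it. Here, a second helix replaces only a few of roughly 400 lipids, and it brings another 110 kDa domain into solution. The two-copy particle should therefore be larger and elute first. We will pool each peak separately, measure its enzyme concentration as usual, and report activity per enzyme molecule.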